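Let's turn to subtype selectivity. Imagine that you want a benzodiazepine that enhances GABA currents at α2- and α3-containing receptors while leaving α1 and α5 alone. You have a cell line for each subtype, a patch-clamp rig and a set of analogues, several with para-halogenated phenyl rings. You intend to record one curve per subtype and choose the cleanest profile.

Notice how much your choice depends on the flat curves. At human α1β2γ2, a flat curve can conceal activity. Some para-halogenated benzodiazepines barely change the current by themselves, but with flumazenil present they cut it by around a quarter to two fifths. Does that happen at α2, α3 or α5? That is an open question, so you test those subtypes too.

Wherever an analogue seems silent, record two curves from 0.96 to 3000 nM, one containing 3000 nM flumazenil. Use each subtype's own GABA EC10, give the compound a head start before GABA, and collect a minimum of four independent experiments. Show that flumazenil blocks diazepam in each line, and give each arm its own vehicle runs.

Now ask whether the current sinks beneath the GABA-plus-flumazenil baseline. If so, add GABA, flumazenil and 3000 nM compound cumulatively in the same cells, allowing for rundown. A last reading clearly beneath the other two goes into your profile as inhibition in flumazenil's presence.

Advance the α2/α3 potentiator whose α1 and α5 curves stay flat both ways.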